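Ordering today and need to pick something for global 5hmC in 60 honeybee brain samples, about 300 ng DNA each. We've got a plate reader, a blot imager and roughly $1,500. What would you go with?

I'd spend the money on LC-MS/MS at a core facility. Honeybee DNA has very little 5mC and far less 5hmC, so an ELISA or dot blot could use up your samples and give you mostly background.

Ask for a quote today, since $25 per sample is tight and probably requires academic rates. Confirm that digestion is included, that they use an isotope-labelled internal standard, and whether they can quantify a few 5hmC per million cytosines from 300 ng. Send two or three spare, RNase-treated brain DNA samples first, and request a digestion blank.

If cost or sensitivity falls short, pool within groups. Twenty pools of three would give you 900 ng and $75 per measurement, provided that leaves at least three or four independent pools per group.

If it must stay in house, order one high-sensitivity 5hmC ELISA plate and test spare bee DNA at the recommended input, usually 100 ng per well. Include mouse brain DNA as a positive and whole-genome-amplified bee DNA as a negative. Buy more only if native bee DNA reads clearly above that negative and within the standard curve. Duplicates would take two more plates and leave too little DNA for a full repeat.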